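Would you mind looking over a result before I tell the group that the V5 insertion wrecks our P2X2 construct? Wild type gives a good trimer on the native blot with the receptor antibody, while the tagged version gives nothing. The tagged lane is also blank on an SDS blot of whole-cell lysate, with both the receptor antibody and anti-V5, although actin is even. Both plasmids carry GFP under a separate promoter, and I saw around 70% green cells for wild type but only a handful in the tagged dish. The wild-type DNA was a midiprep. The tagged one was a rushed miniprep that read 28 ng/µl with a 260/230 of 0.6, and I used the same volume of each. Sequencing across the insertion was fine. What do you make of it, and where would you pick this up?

I wouldn't tell the group that yet, because this looks like a failed transfection. GFP has its own promoter, so it should appear even if V5 ruins the receptor. With only a handful of green cells, you would expect both blots to be blank, and even actin only shows that you loaded similar amounts of lysate. The insertion hasn't been tested.

The miniprep is much the likeliest cause. Midipreps often run at 500 to 1,000 ng/µl, so equal volumes could have meant around 20 to 35 times less tagged DNA, as well as the wrong ratio of reagent to DNA. The 260/230 of 0.6 suggests guanidine or other carryover, although that ratio is less reliable in dilute samples, and miniprep endotoxin can also hurt transfection.

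I would make a transfection-grade midiprep of the tagged plasmid with the same kit as the wild type, aiming for a 260/280 near 1.8 and a 260/230 around 2. Run both plasmids uncut and with a diagnostic digest, since sequencing across the insertion would miss a backbone rearrangement. Then transfect equal masses side by side, typically 2 to 2.5 µg per well of a six-well plate, and check for comparable GFP at 24 to 48 hours before harvesting. Run the SDS blot with both antibodies first.

If GFP is still scarce, sequence the whole plasmid or pick another clone, and check for dying cells in case the construct is toxic. If GFP is good but the receptor is absent, check the full reading frame and its promoter before blaming degradation. If the subunit is there on SDS but the trimer is missing with both antibodies, you have reason to suspect assembly or stability in detergent. ATP-evoked currents would help distinguish those, and moving V5 to the C terminus is a sensible fallback.

For now, tell the group that the tagged plasmid transfected poorly and you are repeating it with matched DNA.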